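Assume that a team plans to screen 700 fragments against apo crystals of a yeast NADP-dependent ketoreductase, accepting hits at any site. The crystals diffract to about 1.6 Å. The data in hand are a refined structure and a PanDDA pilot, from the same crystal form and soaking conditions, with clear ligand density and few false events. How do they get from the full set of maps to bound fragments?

Begin with what a crystal measures, which is an average over its molecules. If a fraction q binds a fragment, then

observed density = (1 − q) × ground-state density + q × bound-state density.

Most soaks leave any given site empty, so the aligned, scaled maps supply a ground-state mean. A departure from it is scored at each point as

Z = (observed density − mean density) / σ,

where σ combines the dataset's uncertainty with the variation between crystals. Clusters of high Z are events. Rearranging the first equation shows how to reveal the bound state:

event map = observed density − b × mean density,

where the background correction b plays the role of 1 − q.

Nothing in Z distinguishes a ligand from protein that differs between crystals. False events can therefore swamp a screen when an absent cofactor leaves loops disordered. Here, however, the pilot already shows clear ligands and few false events with the very crystals and soaks to be used. The team should screen all 700 fragments in apo crystals, run PanDDA as usual and model the hits from the event maps.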